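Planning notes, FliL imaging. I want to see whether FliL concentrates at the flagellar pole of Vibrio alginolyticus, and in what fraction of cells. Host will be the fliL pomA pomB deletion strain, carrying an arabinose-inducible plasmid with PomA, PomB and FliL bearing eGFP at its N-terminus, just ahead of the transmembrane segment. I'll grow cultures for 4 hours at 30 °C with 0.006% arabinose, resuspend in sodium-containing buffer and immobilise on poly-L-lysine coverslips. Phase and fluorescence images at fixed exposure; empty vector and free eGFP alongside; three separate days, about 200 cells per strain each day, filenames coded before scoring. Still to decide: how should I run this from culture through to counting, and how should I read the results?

Let's start with what the camera sees, which is folded eGFP, wherever it sits. FliL's N-terminus is cytoplasmic, so the tag should mature normally. Without recruitment, we would expect a fairly even membrane outline, while free eGFP should fill the cell and empty vector should show only autofluorescence.

Could the tag disturb the motor? It is larger than FliL, but it sits across the membrane from the periplasmic domain that associates with the stator. Partial impairment is possible, but would more likely weaken a dot than create one. We can compare soft-agar spreading against untagged FliL and no FliL, since swimming alone doesn't require FliL.

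Could aggregates mimic recruitment? They can collect at poles, but brief, low induction makes that less likely. The same fusion without PomA and PomB is a useful comparison, because stator-dependent dots would be hard to explain as aggregation.

So we can go ahead as planned. We grow to a consistent density, confirm swimming, wash gently to spare the flagella, and image promptly in sodium buffer, since prolonged poly-L-lysine contact can de-energise cells. We select isolated cells in phase, then score polar dots against a preset threshold, such as twice the lateral membrane signal after background subtraction, and report each day's fraction. Flagellar staining of a subset confirms which pole is involved. Single polar dots well above control frequencies mean that FliL concentrates there. The fraction counts cells with detectable enrichment, so dim or unflagellated cells will lower it.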